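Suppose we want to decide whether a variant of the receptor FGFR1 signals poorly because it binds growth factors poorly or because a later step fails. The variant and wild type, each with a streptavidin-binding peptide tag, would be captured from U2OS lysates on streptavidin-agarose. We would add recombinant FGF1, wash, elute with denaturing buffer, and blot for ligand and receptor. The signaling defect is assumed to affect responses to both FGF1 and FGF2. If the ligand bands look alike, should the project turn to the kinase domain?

Let R be captured receptor, f the ligand held per receptor, and B the ligand held by the resin. Denaturing elution releases both pools, so the measured signal is

S = fR + B.

With equal receptor capture, the apparent binding ratio is

S(variant) / S(wild type) = [f(variant)R + B] / [f(wild type)R + B].

As B grows, this approaches one even when f(variant) is zero. Recombinant FGF1 binds strongly to streptavidin-agarose itself, so similar bands could wrongly direct the project toward the kinase.

Estimate B by treating an equal volume of empty resin with the same dose and washes. Then

f = (S − B) / R.

Subtraction is imprecise when B is close to S, so the choice of ligand matters most. Test FGF1 and FGF2 separately, blotting beside input fractions and wild-type pull-downs. If only FGF1 sticks, use FGF2 with its own empty-resin control. Include beads exposed to lysate lacking tagged receptor, and titrate the ligand downward to avoid saturation. Turn to later signaling steps if corrected binding still matches.

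A student asks, "How far can I trust FGF2, and what if it sticks too?"

It works for tagged FGFR1 from U2OS lysate, and it measures only FGF2 binding. Should it stick in your hands, different blocking, washes or supports are the first things to try, though none is a proven cure. Retest each change, and compare receptors once B is far below the wild-type S.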